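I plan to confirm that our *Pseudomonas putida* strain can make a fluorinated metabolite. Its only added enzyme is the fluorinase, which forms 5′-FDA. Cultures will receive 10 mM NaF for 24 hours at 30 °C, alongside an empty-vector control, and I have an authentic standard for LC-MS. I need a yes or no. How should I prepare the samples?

Mistaking a native metabolite for product is the usual fear, but your standard and control cover that.

Ordinary preparation throws away the medium, and discarding a fraction can produce a false negative if nearly all the target goes with it. Something similar weakens the signal from cleaved proteoglycan fragments, which leave a purification column ahead of the collected peak. In fluoride-fed *P. putida*, the downstream product 5′-FDRP is largely missed in pellets because it reaches the medium, possibly through damaged membranes.

Your strain, though, has only the fluorinase, and 5′-FDA is recoverable from such cells. Pellet them, extract by your routine metabolite method, and look for a peak that matches the standard and is absent from the control.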